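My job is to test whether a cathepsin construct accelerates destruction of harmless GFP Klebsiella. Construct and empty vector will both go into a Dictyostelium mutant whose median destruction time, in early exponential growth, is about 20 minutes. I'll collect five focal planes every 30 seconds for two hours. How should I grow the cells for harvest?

Defocusing could mimic destruction, but the stack will keep bacteria in view.

Looking for a speed-up makes me ask whether the control leaves any time to cut. Gains vanish from sight when it is already nearly as fast as can be measured. Sparse wild type, at 3–5 minutes, has that problem, and needs growing to 2–5 × 10⁶/mL to reach a half-life near 17 minutes.

My control, however, is the mutant. Its 20 minutes span forty frames, so there is already ample room to see a speed-up. I'll harvest both lines in ordinary early exponential growth, matched at about 7 × 10⁵/mL, and compare their fluorescence survival with an empty-vector control in each experiment.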